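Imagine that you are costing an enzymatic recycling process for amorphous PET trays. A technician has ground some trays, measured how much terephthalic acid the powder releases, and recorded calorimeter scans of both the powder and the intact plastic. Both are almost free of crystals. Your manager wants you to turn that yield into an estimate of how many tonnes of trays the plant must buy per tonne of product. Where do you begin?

Begin by comparing how far the heat capacity jumps at the glass transition before and after grinding. That jump counts only mobile amorphous chains, the ones enzymes digest readily. A grinder can leave some of them rigid and harder to digest without crystallizing them, and you would then be costing a factory around a laboratory artifact.

Take the calibrated first heating. Carry both baselines, clear of peaks, to the middle of the transition, and divide the gap in watts per gram by the scan rate in kelvin per second. Divide again by 0.405 J/(g·K), and you have the mobile fraction. For crystallinity, subtract the magnitude of the cold-crystallization enthalpy from the melting enthalpy and divide by 140 J/g. Whatever those two fractions leave over is rigid amorphous.

Has mobile gone down and rigid gone up by more than your uncertainty? Then freeze fresh material in liquid nitrogen, grind it cold, recheck it and remeasure the yield. Please don't simply rescale the old number, because conversion can exceed the mobile fraction.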